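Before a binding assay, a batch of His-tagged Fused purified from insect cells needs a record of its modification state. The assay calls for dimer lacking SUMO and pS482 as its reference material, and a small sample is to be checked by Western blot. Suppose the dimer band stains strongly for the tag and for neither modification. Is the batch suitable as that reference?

A Western band appears when protein reaches the membrane and presents an epitope that the antibody can bind. SDS is normally trusted to expose every epitope, but Fused dimers that withstand it keep SUMO and pS482 concealed. Modified and unmodified dimers can therefore look alike, and accepting this blot could put modified protein in the reference arm of the assay. A good signal from the tag, or from pT158/S159, offers no protection against that error.

Batch testing should use a sacrificed portion of the preparation. Separate it by SDS-PAGE and excise the dimer by reference to the markers, leaving behind the free monomers that would confuse the result. Electroelute and concentrate the protein, then allow it to dissociate at −18°C for 4 to 8 days in 2× SDS loading buffer. On a fresh blot, verify with the tag antibody that it has become monomer, and probe for SUMO and pS482.

Hold the batch until this result is available. If either modification emerges, record the dimer as modified and select other reference material.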